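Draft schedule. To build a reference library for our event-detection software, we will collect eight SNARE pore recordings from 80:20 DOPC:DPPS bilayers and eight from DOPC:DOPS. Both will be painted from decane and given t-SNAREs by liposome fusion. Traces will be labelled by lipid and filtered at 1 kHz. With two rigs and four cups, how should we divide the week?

Comments. Your timetable assumes that one solvent delivers two materials equally well. When one barely dissolves, repeating the preparation repeats the loss.

DPPS is too insoluble in decane, so you would spend days on failed seals or collect mislabelled, DPPS-poor traces. Filling the quota with DOPS would leave saturated packing unrepresented. Schedule both groups around a different preparation:

1. Make 30 mM lipid suspensions in water.
2. Mix 5 µL with 1 µL t-SNARE liposomes, dropping the later fusion step.
3. Allow 60 minutes of vacuum drying over each aperture, staggered so cups are mounted as soon as they are dry.
4. Fill the cup, press to unplug, fill the cis side, and reseal with plain decane on a brush.
5. Alternate compositions on each rig, using the first day's yield to book the rest.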